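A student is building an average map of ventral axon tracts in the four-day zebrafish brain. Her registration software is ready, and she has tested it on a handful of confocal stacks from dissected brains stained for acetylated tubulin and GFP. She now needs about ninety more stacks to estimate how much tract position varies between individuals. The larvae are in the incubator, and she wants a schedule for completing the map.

**1. Which early decision most affects her preparation time?**

The fixative matters most. Eyes, jaw and gills conceal ventral tracts, and removing them by hand after paraformaldehyde would take a full working day. Larvae fixed in trichloroacetic acid (TCA) can instead be digested together, leaving their brains whole.

**2. How should she obtain the brains?**

She should anesthetize the larvae and leave them overnight at 4°C in 2% TCA in PBST (PBS plus 1% Triton X-100). After PBST rinses, she rocks them in 1 mg/mL collagenase in PBS for 10–20 minutes, ending with several PBST washes once they start crumbling or time runs out. Swirling gently in PBST releases the brains for immunostaining.

**3. What must she verify before trusting the map?**

Damage could masquerade as individual variation, and quality relative to dissection is unmeasured. She should compare pilot brains with her existing stacks for shape and tract continuity, shortening digestion if they fragment. Registration should use tubulin fluorescence, because TCA degrades bright-field detail and some other antigens.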